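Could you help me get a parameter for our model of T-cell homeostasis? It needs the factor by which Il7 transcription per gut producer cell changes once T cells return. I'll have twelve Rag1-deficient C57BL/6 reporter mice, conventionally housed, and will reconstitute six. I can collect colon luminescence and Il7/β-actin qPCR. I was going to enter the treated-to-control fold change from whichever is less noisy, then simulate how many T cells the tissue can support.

The usual shortcut is to enter a tissue fold change as a cellular rate, and here that could reverse your model's feedback. Reconstitution thins the colon wall and lowers reporter light, but lifts Il7/β-actin modestly. The first readout is an organ total and the second is a ratio, so picking the quieter one would let noise choose your direction. Reports from different labs are mixed, and the split isn't established in the same mice at one time. Check it before fitting anything.

1. Give each recipient 5×10^6 wild-type T cells, counting CD4+ and CD8+ together. Collect them and their untreated littermates at one time, eight to twelve weeks later.
2. Image every excised colon with the same settings, then take matching segments for qPCR and sections.
3. Run β-actin plus two other validated references. Remove β-actin if it is the only one against which Il7 rises.
4. Measure each animal's wall thickness in six to eight areas and its Ki67-positive fraction in five to six crypts. These are serviceable measures, with no proven advantage over others, and they cannot supply producer number.
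5. Tabulate light, relative mRNA and histology separately. Treat differences within the scatter between mice as inconclusive. Opposite directions mean the assays aren't interchangeable, and agreement still doesn't give your parameter.
6. For the parameter itself, try measuring nascent Il7 RNA in matched, sorted producers. Also count producers and calculate: fold change in light per producer = fold change in total light ÷ fold change in producer number. Both are starting points that lack validation in this system.

Don't build in the mRNA rise as relief of feedback repression. That is one possibility, alongside a changed cell mixture or a shift in β-actin.

Give the model separate terms for producer number and transcription per producer. Until you have sorted-cell data, simulate a lower, an unchanged and a higher rate.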